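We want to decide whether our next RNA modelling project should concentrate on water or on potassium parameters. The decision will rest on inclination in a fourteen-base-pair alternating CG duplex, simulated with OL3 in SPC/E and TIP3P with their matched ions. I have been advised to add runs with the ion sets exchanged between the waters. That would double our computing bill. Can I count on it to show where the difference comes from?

Yes. Exchanging them in both directions separates the average contribution of the ion parameters from that of the water, to within your sampling noise. Your original pair cannot do that. In this type of duplex, much of the higher inclination with SPC/E comes from its ions, so reading the gap as hydration could misdirect the project. The exchange identifies the responsible parameters, though it won't establish the physical mechanism.

Build all four combinations with equal box size and ion numbers. Run each for 1 μs, with replicates, and average inclination over the central ten base pairs.

Write I(w,p) for water w and ion set p, using S for SPC/E and T for TIP3P. The ion contribution is [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. Subtract it from I(S,S) − I(T,T) to obtain the water contribution.

Put the project's effort into potassium if inclination follows the ion set, or into water if it stays with the water model. If the result is intermediate or the two swaps differ beyond noise, budget for working on both together.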